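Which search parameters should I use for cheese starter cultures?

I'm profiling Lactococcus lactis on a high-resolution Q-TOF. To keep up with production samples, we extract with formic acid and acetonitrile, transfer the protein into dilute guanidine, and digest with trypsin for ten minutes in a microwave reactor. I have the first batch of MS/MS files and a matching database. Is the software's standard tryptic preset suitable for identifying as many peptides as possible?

The standard preset usually allows two missed cleavages, which assumes that trypsin almost finished its work. Ten heated minutes in guanidine may leave the majority of peptides with more uncut sites than that. Their spectra go unassigned, while the shorter peptides produce a perfectly respectable report.

Export m/z and charge for every MS/MS scan, including unmatched ones, and plot M = z × (m/z − 1.0073). In a conventional digest, only a small minority lies beyond 3,000 Da. If yours has a substantial population there, start with five missed cleavages. Lift the mass ceiling to around 6,000 Da and open up length and charge too, or those filters will discard the same peptides.

Next, take a few typical files and try two, three, four and five, changing nothing else and filtering each to 1% FDR. Continue if the count is still growing, then adopt the lowest setting close to the maximum for the batch. Make sure the extra matches really are miscleaved and comfortably outscore decoys, and inspect some large precursors' isotope envelopes for wrong charges.

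A two- to threefold peptide gain is plausible, although proteins may rise less. That expectation rests on limited experience with Gram-negative bacteria, so let your own comparison decide for Lactococcus.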